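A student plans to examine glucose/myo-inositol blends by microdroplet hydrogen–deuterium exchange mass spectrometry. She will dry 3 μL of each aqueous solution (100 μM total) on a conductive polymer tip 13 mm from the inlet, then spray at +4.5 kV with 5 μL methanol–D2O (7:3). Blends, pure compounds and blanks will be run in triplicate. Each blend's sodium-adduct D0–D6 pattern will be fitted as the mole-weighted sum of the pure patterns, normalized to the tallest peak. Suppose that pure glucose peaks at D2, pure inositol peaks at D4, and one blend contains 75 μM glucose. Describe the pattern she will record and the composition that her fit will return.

Hydroxyl hydrogens exchange with solvent deuterium during spraying, while carbon-bound hydrogens do not. Glucose has five hydroxyls and myo-inositol has six. Both give sodium adducts at m/z 203, and each exchange adds one mass unit. Because D2O is in vast excess, the isomers do not compete for label, and each keeps its own pattern in a blend.

Adding those patterns by mole fraction assumes similar ion yields. Large differences usually arise when one component is precharged, much more basic or more surface-active. These are neutral, very hydrophilic compounds of identical mass that both bind sodium through oxygen atoms, and they share the same droplets at a fixed total concentration. A modest difference is possible, but even a 20% higher inositol response would only move the apparent glucose fraction from 75% to about 71%. Inositol would need three times the response to make the blend look equimolar.

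She should therefore record one broad envelope across m/z 203–209, resembling three parts glucose to one part inositol. Its tallest peak will most likely remain D2, at m/z 205, with D3 to D5 raised relative to pure glucose and a small D6 signal coming essentially from inositol. Scaling the summed pattern to its tallest peak preserves these proportions.

The fit should return approximately 75% glucose and 25% myo-inositol, or **about 75 μM glucose and 25 μM myo-inositol**.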